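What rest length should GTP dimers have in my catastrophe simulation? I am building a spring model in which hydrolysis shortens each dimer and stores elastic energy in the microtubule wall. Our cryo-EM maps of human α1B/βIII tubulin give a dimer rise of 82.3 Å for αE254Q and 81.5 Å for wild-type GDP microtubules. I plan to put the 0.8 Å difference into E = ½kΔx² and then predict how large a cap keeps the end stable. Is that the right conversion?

Your GTP spacing comes from a lattice made entirely of αE254Q. Although that mutant keeps its GTP, it elongates and nucleates too fast, grows curved and probably understates expansion twofold. The best available mimic has a rise near 83.2 Å, making Δx about 1.7 Å. Since you square Δx, your stored energy would be roughly four to five times too low at fixed stiffness.

To obtain your own input, copolymerize about 20% αE254Q with 80% αE254N, at 10 µM total with 1 mM GTP. Titrate Q through 5–30%, fit plus-end speed with a saturating exponential, and take the composition that grows straight at wild-type speed with uniform EB3 binding. Check its on-rate, nucleation, stiffness and protofilament count independently, and verify its composition by mass spectrometry. Then measure rise in unsymmetrized 13-protofilament maps without EB3.

Meanwhile, simulate with 83.2 Å. Nobody has a high-resolution structure of the native cap, so label that value as mimic-derived and vary it to see how strongly your predicted cap size depends on it.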